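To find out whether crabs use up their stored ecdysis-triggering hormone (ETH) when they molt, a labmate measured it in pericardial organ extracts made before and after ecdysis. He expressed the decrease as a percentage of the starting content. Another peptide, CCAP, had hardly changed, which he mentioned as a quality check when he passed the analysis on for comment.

Withhold the percentage unless each organ was confirmed to have its anterior and posterior bars before extraction. Those small regions carry most of the ETH and are especially liable to be missed around ecdysis, enough to produce a false drop of some 95%. An evenly distributed peptide like CCAP scarcely registers their loss, which only a control located alongside ETH could reveal. He should repeat the comparison with anatomically verified organs, recording exclusions for each stage. Meanwhile, he can report what he recovered and say that uneven dissection may explain it.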